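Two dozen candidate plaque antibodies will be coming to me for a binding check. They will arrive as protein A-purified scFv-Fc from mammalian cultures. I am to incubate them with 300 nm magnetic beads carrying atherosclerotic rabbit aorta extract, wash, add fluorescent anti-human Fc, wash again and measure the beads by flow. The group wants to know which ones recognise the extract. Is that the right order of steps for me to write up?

These are the beads on which the order of steps matters in phage screening. With untitred scFv-phage, a spin ahead of anti-pVIII lifts the background in high-titre wells, so a clone can score just by being plentiful. For that job I would add the antibody to the mixture and wash later.

But that background comes from phage particles, and my samples will be purified soluble proteins. There will be no phage in the tubes and no anti-pVIII in the stain, so the reason for delaying the wash doesn't apply.

Leaving out the first wash could actually hurt me. Unbound scFv-Fc would compete with the bead-bound protein for the anti-Fc reagent and could weaken a real signal.

What I need is an ordinary indirect stain. I'll bring the candidates to the same concentration and include an irrelevant scFv-Fc, plus beads given detection antibody alone. Then I'll bind, wash away free protein, add the anti-Fc, wash again and compare each candidate with the irrelevant control. I'm writing up the order as proposed.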